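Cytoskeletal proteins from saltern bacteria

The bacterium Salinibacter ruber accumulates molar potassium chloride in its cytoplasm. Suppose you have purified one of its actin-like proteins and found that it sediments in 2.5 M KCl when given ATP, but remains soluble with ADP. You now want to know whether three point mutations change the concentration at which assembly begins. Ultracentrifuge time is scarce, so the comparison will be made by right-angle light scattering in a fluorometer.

Pilot the wild type with and without 17.6% PEG 8000. A halophilic actin can pellet yet scatter undetectably until crowded, probably because bundles scatter more strongly than short filaments. This evidence comes from one archaeal protein, so omit PEG if yours scatters well alone. Otherwise, adjust PEG until ATP gives a clear signal, ADP stays near background and no salt crystallizes. Read each concentration series after three hours at 37 °C, subtract matched blanks and take the breakpoint as the apparent critical concentration. Confirm differences by PEG-free pelleting, since crowding can shift thresholds.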